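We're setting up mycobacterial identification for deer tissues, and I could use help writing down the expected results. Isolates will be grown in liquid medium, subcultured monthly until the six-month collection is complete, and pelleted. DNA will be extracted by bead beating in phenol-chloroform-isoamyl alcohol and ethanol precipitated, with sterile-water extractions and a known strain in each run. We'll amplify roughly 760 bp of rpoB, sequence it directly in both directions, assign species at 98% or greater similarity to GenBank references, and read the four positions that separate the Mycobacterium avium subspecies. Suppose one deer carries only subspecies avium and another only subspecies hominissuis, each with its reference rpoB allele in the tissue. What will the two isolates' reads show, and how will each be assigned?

The detail that stands out is that the earliest isolates will spend up to six months in subculture, while the subspecies call rests on only four bases. For that to matter, a mutation would have to hit one of those positions and then spread through much of the culture, since direct sequencing reads the population consensus and barely detects variants below roughly 10–20%.

Mycobacterial substitution rates are roughly 10⁻¹⁰ to 10⁻⁹ per base per generation. Even allowing a generous 200 generations, the chance that a given lineage changes at any of the four sites is around one in a million or less. Rare mutant cells will arise, but ordinary medium gives changes at those sites no expected advantage. Rifampicin can select rpoB mutations, but nothing in your plan involves it. The subculturing will not affect your assignments.

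You can expect each isolate to give a product of about 760 bp, with clean forward and reverse reads that agree and show single peaks at all four diagnostic positions. The first deer's isolate will match the subspecies avium reference allele, and the second will match the hominissuis reference allele, each at essentially 100% over the trimmed sequence. The water extractions should give no product, and the known strain should return its expected sequence.

Because the two alleles differ at only a few bases, they are more than 99% similar to each other. Both isolates will therefore pass the 98% threshold as Mycobacterium avium, and the diagnostic positions will then separate them. Record the first as M. avium subsp. avium and the second as M. avium subsp. hominissuis.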